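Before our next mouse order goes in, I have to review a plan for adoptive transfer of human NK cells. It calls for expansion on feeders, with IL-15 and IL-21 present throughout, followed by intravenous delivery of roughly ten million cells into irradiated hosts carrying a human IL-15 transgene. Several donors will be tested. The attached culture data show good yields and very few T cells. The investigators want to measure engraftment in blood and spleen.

The detail that stops me is "present throughout". These cells will reach irradiated hosts fully activated and releasing interferon-gamma. Acute weight loss can follow, drastic with some donors, although interferon-gamma is not proven to be its cause. Low T-cell content offers no assurance against it.

My main amendment is to wash the cells two days before transfer and reseed them with no cytokines, treating all donors alike. Dropping IL-21 alone is not known to suffice. The investigators should grow extra cells and recount at harvest, because numbers may fall, but engraftment need not suffer. The rest can stretch to four days if weight loss persists and viability allows.

I will also ask which strain they use. NOG-IL-15 mice should start at 0.9 Gy, given four days ahead and confirmed on our irradiator.

Support for this is limited, and findings from other laboratories are inconsistent. I want a small run for each donor first, including irradiation-only mice. Weights should be taken before irradiation, at injection and then daily, with plasma human interferon-gamma and engraftment checked too.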